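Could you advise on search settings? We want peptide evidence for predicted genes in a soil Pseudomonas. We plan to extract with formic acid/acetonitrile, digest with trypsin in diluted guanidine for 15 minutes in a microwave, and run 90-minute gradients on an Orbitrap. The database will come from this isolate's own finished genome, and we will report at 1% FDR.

Database mismatch is the usual fear with soil isolates, but your own genome takes care of that. I would think instead about which candidates the software refuses to consider. Entry rules modelled on typical cases discard the unusual real ones unseen. Fly geneticists who screen for mutants by PCR band size can throw away a line lacking detectable protein, possibly because its lesion is small and distant.

Your entry rule is the missed-cleavage limit, whose default of two assumes nearly complete digestion. After your brief digest, long, partly cut peptides can be the majority. They would never be scored, and expressed genes would lose supporting evidence.

Allowing five typically gives about 2.4 times as many peptides at the same FDR. Since a restricted search can't reveal what it excludes, plot the neutral masses of all fragmented precursors, identified or not. Start at five missed cleavages and about 6,000 Da, with length and charge limits covering those precursors. Then sweep from two to five, go higher if counts still climb, and keep the smallest limit near the plateau.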